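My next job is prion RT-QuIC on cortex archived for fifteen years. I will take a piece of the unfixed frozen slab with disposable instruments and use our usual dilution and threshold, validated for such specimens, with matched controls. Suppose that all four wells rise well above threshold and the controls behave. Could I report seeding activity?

Decay in storage is the obvious concern, but lost activity would not explain four strong wells.

What gives me pause is trusting a positive from archival material. When preservation weakens a signal, people load more, and may enter a range where negatives respond too. With dewaxed, formalin-fixed brain, that can happen at 10⁻² to 10⁻³ tissue, for unknown reasons, and microtome carry-over can add false positives. That work calls for separate new blades for trimming and sampling, clean recuts of suspects, and one validated dilution, starting at 10⁻⁴.

For those concerns to apply, though, I would need fixed tissue or a shared cutting edge. This slab is simply frozen, will never meet a microtome, and will be loaded at a dilution already validated for its kind. The paraffin settings do not transfer to it. I will run our usual protocol and, given that result, report prion seeding activity.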